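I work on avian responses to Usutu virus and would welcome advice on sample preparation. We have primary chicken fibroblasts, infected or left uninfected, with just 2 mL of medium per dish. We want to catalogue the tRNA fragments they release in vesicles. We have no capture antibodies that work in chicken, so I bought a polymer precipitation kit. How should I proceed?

Your kit will pellet Usutu particles too, contaminating only the infected libraries. Flavivirus particles tend to break at temperatures that vesicles survive, which lets you digest their RNA selectively. Give every clarified sample, controls included, 1 U/mL RNase A followed by an hour at 56°C. Centrifuge out denatured protein (3,000 × g, 15 minutes, 4°C), then use the kit on the supernatant. Without the enzyme, viral RNA lingers even after infectivity disappears. This is borrowed from West Nile work, so pilot it with plaque assays, viral RT-PCR and vesicle imaging under your usual containment.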